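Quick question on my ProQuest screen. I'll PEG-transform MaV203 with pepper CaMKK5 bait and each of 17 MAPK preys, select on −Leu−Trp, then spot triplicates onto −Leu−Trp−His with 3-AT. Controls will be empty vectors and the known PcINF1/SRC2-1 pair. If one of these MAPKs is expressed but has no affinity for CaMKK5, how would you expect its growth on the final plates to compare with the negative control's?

Let's follow a yeast cell that has taken up both plasmids. It recovers from PEG and heat shock, then spends several days growing on −Leu−Trp, so transformation stress is long past by the time we spot it. It makes both fusions, and the CaMKK5 bait sits at the reporter promoter. With no affinity between the two proteins, the MAPK's activation domain isn't recruited there.

Now we move the cell onto medium without histidine. Its reserves may support a few divisions, and MaV203 has some leaky HIS3 expression. But 3-AT inhibits that small amount of enzyme, so growth stalls. A dense spot may leave a faint film, just as the negative control does, which is very different from sustained growth.

Could CaMKK5 switch on HIS3 by itself? If it did, our cell would grow regardless of its prey, and a control with two empty vectors wouldn't reveal why. However, the bait would need to activate transcription strongly enough to overcome the 3-AT. CaMKK5 is a MAP kinase kinase, and nothing here suggests that it carries a strong activation domain, so this is possible but not the likeliest outcome. It would also be conspicuous, with essentially all 17 pairings growing. We can make sure our empty-vector controls include CaMKK5 with the empty prey vector, and use that pairing to set the 3-AT concentration.

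So we expect the non-binding MAPK to look like the negative control, with little or no growth on −Leu−Trp−His plus 3-AT, despite growing normally on −Leu−Trp. The PcINF1/SRC2-1 pair should grow clearly on both.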